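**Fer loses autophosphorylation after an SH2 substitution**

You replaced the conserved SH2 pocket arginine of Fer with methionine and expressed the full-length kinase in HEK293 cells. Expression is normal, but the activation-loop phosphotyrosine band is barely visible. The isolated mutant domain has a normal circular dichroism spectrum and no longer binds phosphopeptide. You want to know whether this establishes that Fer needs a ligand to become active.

Fer is a close relative of Fes, whose SH2 domain activates the kinase by touching it. Replacing the arginine could disturb that surface while leaving the fold, and hence the circular dichroism, intact.

1. List the SH2 residues that contact the kinase in an active-state model.
2. Record ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant domains **without peptide**, matching pH, salt, temperature and concentration. Assign the peaks with ¹³C/¹⁵N protein if necessary.
3. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] for each residue. Flag vanished peaks and shifts about two standard deviations above the barely moving majority.
4. Map the flagged residues onto the model.

Changes confined to the pocket support your interpretation. If they reach the interface, damage there could explain none, some or all of the lost activity. Report only that an intact pocket is needed and appears coupled to the interface, then screen other substitutions or test whether peptide stimulates purified wild-type Fer.

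Evidence for this complication is narrow, and shifts can reflect altered charge alone, so they do not prove a weakened contact.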